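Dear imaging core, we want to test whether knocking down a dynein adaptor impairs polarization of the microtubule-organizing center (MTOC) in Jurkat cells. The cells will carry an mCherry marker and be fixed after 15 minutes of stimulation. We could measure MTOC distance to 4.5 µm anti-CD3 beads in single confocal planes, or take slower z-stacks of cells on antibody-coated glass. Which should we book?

Your options differ in whether the stimulus stays put. Distance is a fair measure of travel toward a cell's edge only while the marker for that edge remains there.

A bead may not, because Jurkat cells can efficiently engulf beads of this size and coating. One that has gone inside can end up by the MTOC with no surface synapse, and a single plane can miss that it is enclosed. Knockdown cells that still take up beads might then pass as polarized, hiding the defect you are looking for.

Please book the z-stacks on glass. Coat the chambers with anti-mouse IgG at 25 µg/ml for one hour at 37°C, and load the cells with mouse anti-CD3 at 1 µg/ml for 20 minutes on ice before plating. After stimulation and fixation, stain with phalloidin and rabbit anti-tubulin. We will image random fields at 0.2 µm steps, covering at least 70 cells per condition. Count MTOCs that are centered and at the glass, and also report MTOC height divided by cell height, in case the knockdown alters spreading.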